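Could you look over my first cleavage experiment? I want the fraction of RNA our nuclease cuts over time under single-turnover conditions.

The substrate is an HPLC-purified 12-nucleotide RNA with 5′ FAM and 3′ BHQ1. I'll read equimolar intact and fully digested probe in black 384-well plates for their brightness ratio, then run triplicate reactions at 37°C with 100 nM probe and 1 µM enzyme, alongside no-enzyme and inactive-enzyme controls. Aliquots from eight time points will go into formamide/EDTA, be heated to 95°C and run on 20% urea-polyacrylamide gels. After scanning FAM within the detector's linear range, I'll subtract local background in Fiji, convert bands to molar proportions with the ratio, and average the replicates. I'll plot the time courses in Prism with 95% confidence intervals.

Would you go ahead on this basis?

Turning band intensities into a cleaved fraction is straightforward with radiolabelled or singly labelled RNA, because each molecule gives roughly the same signal whether cut or intact. This probe is built to behave differently: intact molecules are quenched, while FAM-bearing products are bright. You have allowed for that with a brightness ratio, so I need to ask whether a ratio measured in wells also describes bands.

I doubt that it does. Quenching depends on the distance between FAM and BHQ1 and on direct contact between them. In buffer, a flexible 12-mer can bring its ends together, whereas urea in a gel disrupts folding and dye stacking. The intact probe will probably remain partly quenched, but by a different amount. FAM also responds to pH and neighbouring bases, so a complete digest may not match your actual fragment.

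As a rough illustration, suppose product is twenty times brighter than substrate in the plate but only five times brighter in the gel. A half-cleaved sample would then be calculated as 20% cleaved. The curve would still rise smoothly from zero towards completion, but its shape and apparent rate would be wrong. Neither linear detection nor your negative controls would reveal this.

My other concerns carry less weight. Tenfold enzyme excess is reasonable for single turnover, and saturation is unnecessary for measuring cleavage at this concentration. Formamide, EDTA and heat should stop the reaction, and a 20% gel suits these fragments. The dyes could affect cutting, but the result would still be valid for this substrate.

I would go ahead with one change, because I am fairly sure the plate ratio risks biasing the time course. Calibrate in the gel instead, using known mixtures of intact probe and the FAM-bearing cleavage product at constant total RNA, loaded in the same stop solution and scanned alongside your samples. Reading the cleaved fractions from those standards makes the correction match the conditions in which you measure them.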